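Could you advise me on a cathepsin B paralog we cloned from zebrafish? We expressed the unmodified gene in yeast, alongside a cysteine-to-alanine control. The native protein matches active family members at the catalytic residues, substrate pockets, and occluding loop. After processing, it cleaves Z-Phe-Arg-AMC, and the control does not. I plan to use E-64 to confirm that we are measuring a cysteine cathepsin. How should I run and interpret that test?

Go ahead as planned. E-64 can mislead when a naturally inactive paralog has its cysteine restored but keeps other substitutions that may affect binding. Yours has a naturally intact active site, so the usual interpretation applies.

Preincubate with 10 µM E-64 or vehicle for fifteen minutes in buffer containing DTT, then add substrate. Divide the inhibited initial slope by the vehicle slope, subtracting the blank from both. Expect almost complete inhibition. If much activity remains, test your inhibitor on a known cathepsin and then look for contamination.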